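A hasty reader of a particle-size report might conclude that RNA-loaded magnetic beads are several micrometres wide. In fact, 1 µm beads can clump within minutes in stirred water, probably linked by their RNA, and the instrument records each clump as a single particle.

DNA assembly software makes a comparable mistake without any physical sticking. Given short reads from a clone with two identical vector backbones, it merges them into one, concealing that the clone has two separate inserts. Both methods report one where they cannot resolve several.

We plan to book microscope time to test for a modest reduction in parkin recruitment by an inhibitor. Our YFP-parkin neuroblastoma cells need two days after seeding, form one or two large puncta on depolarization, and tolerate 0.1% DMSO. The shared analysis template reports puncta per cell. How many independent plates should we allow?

Replication depends on the effect that the score can see. These puncta are groups of mitochondria, each recorded once, like a bead clump or the merged backbones. Inhibition can shrink and dim them while barely changing their number, so many plates could be spent on a false negative, despite good control separation. Unlike beads, they cannot be sonicated apart. Replace the count before fixing the plate number.

1. Image pilot controls, including a submaximal stimulus, and make sure that segmentation keeps large clusters.
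2. Calculate each cell's total punctum area and its ratio of mean punctum to remaining cytoplasmic fluorescence. Record the frequency of cells without puncta.
3. Check that the submaximal stimulus gives intermediate values.
4. Calculate the plates needed from the between-plate variation in these two measures and the smallest reduction that matters.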